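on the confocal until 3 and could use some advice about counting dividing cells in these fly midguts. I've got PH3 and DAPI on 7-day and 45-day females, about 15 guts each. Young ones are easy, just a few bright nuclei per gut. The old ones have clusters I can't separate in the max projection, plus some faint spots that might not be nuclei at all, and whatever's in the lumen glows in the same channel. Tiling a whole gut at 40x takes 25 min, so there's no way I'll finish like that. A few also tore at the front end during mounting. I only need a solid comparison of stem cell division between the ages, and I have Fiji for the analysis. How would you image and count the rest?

Stop tiling and count PH3-positive cells by eye through the eyepieces at 20x or 40x, focusing through both walls as you move along each gut. Mitoses per midgut is the standard readout and should take about 3 to 5 minutes per gut. Any good epifluorescence scope will do, so you can finish after 3.

Spend your confocal time on ambiguous clusters and a representative image for each age. Take small 40x stacks at 1 µm steps, then count through the slices with Fiji's Cell Counter, because projections merge nuclei. Accept a spot only if it overlaps DAPI in the epithelium, ideally with condensed chromosomes, which excludes the lumen glow and most faint specks. Count an anaphase or telophase pair as one division.

If only a few guts are torn, leave out those missing tissue, since 10 to 12 per age is usually plenty for this difference. If that leaves too few, score just the posterior midgut in every sample, from the copper cell region to the Malpighian tubule junction. Should the glow defeat counting by eye, image that same region at 20x, 512 by 512, with 2 µm steps.

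Have someone cover the labels, and rescore the guts you've already done the same way. Plot one point per gut and compare ages with a Mann-Whitney test.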